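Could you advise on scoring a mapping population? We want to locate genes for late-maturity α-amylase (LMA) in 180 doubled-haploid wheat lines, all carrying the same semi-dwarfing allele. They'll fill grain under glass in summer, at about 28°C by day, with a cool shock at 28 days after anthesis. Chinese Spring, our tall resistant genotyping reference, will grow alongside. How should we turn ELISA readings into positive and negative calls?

Height genes often confound LMA mapping, but your dwarfing allele isn't segregating. My concern is the temptation to treat a genetically disabled reference as incapable of responding. Such defects often leave some capacity, which shows when the system is driven hard. Bacterial geneticists meet this when a badly damaged biotin-synthesis enzyme, made in excess, supports growth and makes a catalytic residue seem unnecessary.

Chinese Spring under shock could also be a false zero, though for a different reason: its truncated LMA-1 protein lacks the catalytic site altogether, so other loci may supply the response. A threshold tied to it could score real expressers as negative and blur your loci.

Tall wheats with its 7B (LMA-1) resistance can produce LMA after a summer shock. Other groups' experience is mixed, so test it with replicated shocked and unshocked controls. Anchor your calls on Hartog and Janz, which normally remain low. In each run, require them to sit near their unshocked values, with shocked susceptible controls clearly above. Then try their shocked mean plus three standard deviations, in log optical density.

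Also, although heat alone suppresses LMA in semi-dwarfs like yours, heat before a shock can amplify it and change which lines come highest. Before trusting a summer-only positive, retest it unshocked at 22–23°C by day and 15°C by night.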